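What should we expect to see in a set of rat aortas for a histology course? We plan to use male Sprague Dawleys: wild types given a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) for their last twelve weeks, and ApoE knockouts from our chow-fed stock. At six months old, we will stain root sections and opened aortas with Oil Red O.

A rich diet and a clearance mutant appear in the same plan, and a load that cannot be removed may build to harmful levels. That is probably why this formula can kill ApoE knockouts within two weeks, with edematous lungs. Reports are mixed, so anyone enriching a knockout's diet should choose a milder one and pilot it for survival.

But the load and the defect must meet in one animal. Your knockouts eat chow, and your wild types tolerate this formula for longer than twelve weeks.

Go ahead as planned. Expect little plaque in the wild types, since normal rats resist it. In the knockouts, expect mild root lesions and no obvious plaque along the opened aorta.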